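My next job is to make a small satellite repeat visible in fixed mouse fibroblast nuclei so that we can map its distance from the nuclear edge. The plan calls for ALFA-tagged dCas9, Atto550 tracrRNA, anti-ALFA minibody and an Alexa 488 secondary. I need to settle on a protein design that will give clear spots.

I'll try six tags on each terminus against three on each. At fixed Arabidopsis centromeres, that step roughly doubles antibody signal relative to tracrRNA, though I can't assume the same for a mouse satellite. Tinkering with linkers is a poor substitute, as GGGGS adds nothing measurable to six N-terminal tags. I'll still leave them in 6+6, whose behaviour without them is an open question. Twelve per end looks poorer to the eye, for reasons nobody has pinned down.

Both proteins need a gel check, equal molar doses, matched exposures and a no-guide control. I'll log green, red and background individually, since fading red would flatter the ratio.

Why should more tags keep paying off? Most likely, longer arrays simply hold more minibodies, each of which recruits secondary antibody. That explanation is an inference, but the nearly proportional rise from three to twelve tags in Arabidopsis is real.

I'll adopt 6+6 if green about doubles with the other readings unchanged. If falling red drives the ratio, I'll re-purify or use 3+3.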